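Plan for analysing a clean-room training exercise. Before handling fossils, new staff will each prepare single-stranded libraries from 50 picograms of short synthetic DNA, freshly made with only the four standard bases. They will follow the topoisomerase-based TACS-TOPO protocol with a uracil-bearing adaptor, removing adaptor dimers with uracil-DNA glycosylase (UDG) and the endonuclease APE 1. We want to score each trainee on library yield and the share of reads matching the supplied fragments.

Retain the uracil adaptor and both enzymes for this exercise. Trainees will supplement each 50 µL PCR mix with 1 µL of UDG and 1 µL of APE 1, incubate it for 15 minutes at 37°C, and continue to the five-minute hold at 72°C before denaturing. This produces dimer-free libraries from synthetic DNA in the tens-of-picograms range.

The same treatment is unsuitable when TACS-TOPO must reveal damage in real ancient DNA. There it abolishes the 3′ C-to-T changes that arise from cytosines decaying to uracil, while sparing those at the 5′ end. Such work calls for an adaptor carrying a dSpacer, a residue without a base, and no digestion.

Our practice fragments are made without uracil, and neither score involves damage. There is therefore no signal to protect, whereas giving up digestion would weaken dimer suppression at this small input. We will quantify each library, align its reads to the supplied fragments, and score the trainees directly on yield and matching reads divided by total reads.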